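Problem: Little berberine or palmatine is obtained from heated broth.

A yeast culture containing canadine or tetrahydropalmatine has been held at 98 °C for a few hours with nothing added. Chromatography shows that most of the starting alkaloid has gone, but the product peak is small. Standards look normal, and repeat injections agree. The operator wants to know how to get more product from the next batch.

The first remedy to try is much longer heating. It is natural to blame degradation and cut the heat, but that may abandon most of the attainable product. The starting alkaloid vanishes as soon as oxidation begins, whereas product requires the removal of four electrons. Much of the shortfall probably sits between those stages. Continuing from 4 hours to 36 can give around four times as much product.

1. Assay unheated broth for substrate (S0) and product (P0). Cultures can contain substantial product before treatment.

2. Make standards that cover complete conversion. In mass units, the top of the range is about 0.99 × S0 + P0.

3. Dispense replicate aliquots, leave the same air space above each, and cap them. Hold them at 98 °C and withdraw sets at 0, 4, 12, 24, 36 and 48 hours.

4. Convert all readings to molar units. With S as remaining substrate and P as product, work out consumption as 1 − S/S0 and net yield as (P − P0)/S0. Record S0 − S − (P − P0) as material that may still convert.

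5. Keep heating until product stops increasing beyond replicate scatter between samples taken many hours apart. An extra hour or two can miss a slow climb. Write off the remainder only when the curve is flat or falling.

6. Check the diagnosis, since the intermediate explanation is an inference. If product gained late in the run exceeds substrate lost in that period, a reservoir is supplying it. You can also look for dihydro species at m/z 338 for berberine or 354 for palmatine.

Final net yield may be near 80% or only about a third, so measure it in your broth. Treat 36 hours as a starting estimate, and recheck after altering the medium, vessel, aeration or temperature. These figures do not apply to enzymatic oxidation, added oxidants or heat-sensitive products.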